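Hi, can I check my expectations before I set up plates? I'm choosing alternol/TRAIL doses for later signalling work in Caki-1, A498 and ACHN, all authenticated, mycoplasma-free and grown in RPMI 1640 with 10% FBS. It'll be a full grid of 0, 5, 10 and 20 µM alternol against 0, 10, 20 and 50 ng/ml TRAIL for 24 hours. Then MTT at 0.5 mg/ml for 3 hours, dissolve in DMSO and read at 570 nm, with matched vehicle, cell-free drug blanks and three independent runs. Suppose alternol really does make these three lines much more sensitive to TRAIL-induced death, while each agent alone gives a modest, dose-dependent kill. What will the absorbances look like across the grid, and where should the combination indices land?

MTT signal tracks viable, metabolically active cells, so more killing means less formazan. Cultured lines can differ from fresh tumour cells, but you're choosing doses for these same lines, so that doesn't affect your prediction.

After blank subtraction, expect the highest absorbance in vehicle wells, modest declines along each single-agent edge, and much steeper drops in the combinations. The minimum should be at or near 20 µM alternol plus 50 ng/ml TRAIL. Combination viability should fall below the product of the single-agent surviving fractions, so two treatments leaving 80% each would together leave well under 64%. Combination indices should land below 1 in all three lines, indicating synergy, with exact values varying by line and dose.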